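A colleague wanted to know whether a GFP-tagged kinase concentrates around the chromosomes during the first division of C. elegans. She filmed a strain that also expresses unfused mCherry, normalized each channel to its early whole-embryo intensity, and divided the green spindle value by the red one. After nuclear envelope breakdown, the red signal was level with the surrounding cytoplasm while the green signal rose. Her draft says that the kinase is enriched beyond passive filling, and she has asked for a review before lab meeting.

The analysis is appropriate, and she can keep her conclusion.

The main thing to examine in such a ratio is its denominator. Trouble arises when the reference is injected dextran, which gathers in the spindle region of these embryos after the envelope opens. A reference enriched by some factor lowers the result by that same factor, enough to conceal modest recruitment. Switching dextran sizes is unlikely to help, so polyethylene glycol is the better first choice for an injected tracer.

Her reference is a free fluorescent protein. These do not accumulate in the spindle region, and her red channel behaves accordingly. There is no inflated denominator to repair and no reason to repeat the work with injections.

She can prepare the final figure by her existing route.

1. Subtract background from both channels and align the recordings on envelope breakdown, using the same criterion throughout.
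2. Measure mean spindle intensity, S(t), through an identical mask in each color, leaving out bright centrosomes.
3. Calculate N(t) = S(t)/B for each color, where B is the mean embryo intensity before pronuclear growth.
4. Over the interval after breakdown in which the red curve is flat, calculate E(t) = N_kinase(t)/N_mCherry(t).
5. Show both N curves alongside E, with the variation between embryos. Because the reference is near one, E should closely resemble the kinase's own normalized curve.

The wording should stay within what she measured. Free mCherry can enter intact nuclei, so it establishes the level reached by passive filling but cannot show when a larger, excluded protein would arrive. Enrichment also leaves open whether the kinase binds a particular partner. Her draft claims neither entry timing nor binding, so it is ready to present.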